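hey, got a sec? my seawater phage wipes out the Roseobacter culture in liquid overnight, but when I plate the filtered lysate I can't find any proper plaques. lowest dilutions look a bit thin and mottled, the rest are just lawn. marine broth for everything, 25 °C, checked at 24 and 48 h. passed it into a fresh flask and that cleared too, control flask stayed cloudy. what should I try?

Most likely your phage makes tiny or faint plaques, and the mottling is thousands of them merging. Clearing on passage argues for a real phage.

1. Use 0.3% ordinary agar in marine broth, cooled to about 42 °C, to help diffusion. Low-melting agarose at 0.3 to 0.4% and about 32 °C spares heat-sensitive cells, but agarose can give smaller plaques than agar, so try both with your phage.
2. Try a half and a tenth of your usual log-phase inoculum, with half-strength nutrients at full salinity, so the lawn doesn't outrun the phage.
3. Adsorb for 20 minutes, plate dilutions around the mottled ones, and check daily for a week under side lighting.

Also spot a tenfold series alongside cell-free medium. Clearing that breaks into dots confirms plaques. If that fails, titer by liquid endpoint dilution and purify through three rounds from the highest dilution that clears.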